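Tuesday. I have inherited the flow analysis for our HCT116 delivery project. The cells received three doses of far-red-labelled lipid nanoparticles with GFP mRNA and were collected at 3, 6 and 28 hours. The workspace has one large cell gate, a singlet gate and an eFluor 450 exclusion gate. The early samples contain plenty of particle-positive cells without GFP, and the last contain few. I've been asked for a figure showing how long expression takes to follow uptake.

The figure assumes that the early dark cells are healthy and later turn green. Do I know either thing? Lipid nanoparticles can injure cells within a couple of hours, leaving uptake almost intact and expression nearly absent. Our large gate would admit them, and eFluor 450 might catch only half. That shortfall is known only in HeLa at one dilution, so I must check ours.

My priority is to see where the dark cells lie. With debris and doublets removed, I'll compare treated and untreated scatter, draw separate gates for the main cloud and any group with lower forward but similar side scatter, and back-gate the particle-positive, GFP-negative events.

Then I need fresh, unfixed samples for confirmation. They get 5 µg/mL propidium iodide plus titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, at room temperature and away from light. I'll dilute in the same buffer and acquire with no wash. Should the colours overlap, I'll treat matching wells with unlabelled particles carrying non-fluorescent cargo.

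"Live" will mean inside the main cloud and negative for both stains. The eFluor dye can stand alone only if it gives the same answer on particle-treated cells. Our heat-killed tube can't tell me that.

How wrong could the existing numbers be? With d as the damaged share of singlets and e as the share the dye removes, the live gate contains a damaged fraction h = (d − e)/(1 − e). Supposing d = 0.30 and e = 0.15, I get about 0.18. If those cells express nothing, our transfection percentage is nearly a fifth too low.

The 28-hour samples don't prove catching up, since dark cells may simply have been lost. I'll take absolute counts and show each population's frequency, uptake and GFP at every dose and time. Shifted, stained cells will be labelled damaged, and only healthy dark cells will be candidates for delay or poor escape. If scatter proves unchanged and the stains agree, I'll keep the existing gates.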